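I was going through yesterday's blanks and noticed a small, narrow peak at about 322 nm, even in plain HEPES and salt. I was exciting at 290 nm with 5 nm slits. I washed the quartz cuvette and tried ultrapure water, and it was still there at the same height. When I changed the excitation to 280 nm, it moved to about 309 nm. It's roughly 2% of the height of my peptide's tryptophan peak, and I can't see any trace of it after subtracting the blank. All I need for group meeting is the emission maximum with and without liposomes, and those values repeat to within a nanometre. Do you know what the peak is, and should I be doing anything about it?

That's the Raman scattering peak of water, and nothing is wrong. It sits about 3,400 cm⁻¹ lower in energy than the excitation light, which predicts 322 nm for excitation at 290 nm and 309 nm for 280 nm, exactly as you found. A fluorescent contaminant would normally stay at the same emission wavelength.

Keep subtracting a matched blank recorded at the same settings, using buffer for the free peptide and liposomes alone for the liposome samples. The peak is small, subtracts cleanly and leaves maxima that repeat to within a nanometre, so your values are ready for group meeting.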